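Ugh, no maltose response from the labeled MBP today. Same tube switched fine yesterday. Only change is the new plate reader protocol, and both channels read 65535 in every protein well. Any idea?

Your detector is saturated: 65535 is the maximum 16-bit reading, so any maltose response is being clipped. The protein is probably fine.

Reload yesterday's protocol, or lower the gain until the brightest well in each channel reads about 40000 to 50000. Check wells both with and without saturating maltose (1 mM is plenty), since the channels may move in opposite directions, then keep those gains fixed. You can reread the same plate, but the clipped values are unrecoverable.

If it still maxes out, read a buffer-only well. A high blank points to excitation light leaking through, so check wavelengths and bandwidths against yesterday's. If the blank is low, shorten the integration time or dilute the protein.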